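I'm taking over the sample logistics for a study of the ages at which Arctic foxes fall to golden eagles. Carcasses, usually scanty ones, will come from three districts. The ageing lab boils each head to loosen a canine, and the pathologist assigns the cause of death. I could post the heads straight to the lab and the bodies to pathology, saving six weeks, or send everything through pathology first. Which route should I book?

The quick route divides a depleted specimen and destroys one portion before anyone has read it. When most of the evidence has already gone, the remainder may sit in just one protected spot, so an apparently spare piece can hold the whole diagnosis.

With these foxes, birds may have eaten the killing wounds, leaving the pathologist a rib cage that shows only feeding. The head may still contain feathers, which the fox presumably got by biting the eagle. If it's boiled first, I'll have excellent ages for animals whose deaths I can't assign, and an eagle group that is too small.

Pathology goes first, then. I'll ask collectors to record whether the jaws are shut and to look inside before lifting the carcass, photographing any feathers and packing them separately. The pathologist should search back to the throat, send feathers for identification, and skin the upper neck and shoulders for talon wounds with hemorrhage. My covering note will say that whole skulls and severed ribs are both compatible with eagles, and that cases supported only by eagle feathers in the mouth are probable. Only then can the heads go for boiling.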